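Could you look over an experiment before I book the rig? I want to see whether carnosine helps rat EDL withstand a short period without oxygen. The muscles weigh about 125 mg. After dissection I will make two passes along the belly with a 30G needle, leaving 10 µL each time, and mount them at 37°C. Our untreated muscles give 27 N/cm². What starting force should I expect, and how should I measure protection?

Expect about 19 N/cm² with vehicle, which is 0.7 times your usual force. The needle's width suggests a trivial injury, but two lengthwise passes cost roughly 30% even when nothing is delivered. That much saline should add no detectable loss.

1. Begin with untreated, needle-only and vehicle pilots on the same timetable. My estimate has a narrow evidence base, so replace it with your measured ratio.

2. Confirm that untreated muscles reach their usual force and that the other two groups lie close together. If vehicle is much weaker than needle-only, investigate the solution and volume.

3. Give every injected muscle tracks of identical number, length and direction.

4. Take baselines after injection, using 100–200 Hz. Lower frequencies may conceal the deficit.

5. Divide force after hypoxia by that muscle's own baseline, and compare carnosine with vehicle. Dividing by 27 would count puncture damage as hypoxic damage.

6. Present absolute specific force too. Carnosine might improve the fraction retained while still leaving muscles weaker than uninjected ones.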